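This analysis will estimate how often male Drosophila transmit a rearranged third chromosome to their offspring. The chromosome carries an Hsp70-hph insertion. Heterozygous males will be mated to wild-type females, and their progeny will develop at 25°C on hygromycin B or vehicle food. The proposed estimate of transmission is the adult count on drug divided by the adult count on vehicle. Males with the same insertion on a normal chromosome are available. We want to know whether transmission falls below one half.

The resistance gene is hph under a heat-inducible promoter, yet the proposed rearing never induces it. Basal expression may leave carriers vulnerable, and their deaths would be misread as poor transmission. With non-carriers eliminated, the ratio equals the carrier fraction multiplied by carrier survival on drug.

We will therefore calibrate first, using the normal-chromosome cross and non-carriers of matching background. Each will receive vehicle and a range of doses, with and without induction, in four vials per condition. Induction will consist of 30 minutes in a 37°C bath, with vials three-quarters submerged, 24 hours after setup and again on days 3, 5 and 7. Adults will be counted through day 21, and every denominator will share its numerator's heat treatment.

We will adopt the lowest dose that kills all non-carriers while the control cross gives about 0.5. Evidence for the induction requirement comes from one hph insertion, so the unheated vials will show whether ours shares it.

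Because a rearrangement could itself alter expression, any apparent deficit will be checked by PCR of unselected offspring before we attribute it to transmission.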